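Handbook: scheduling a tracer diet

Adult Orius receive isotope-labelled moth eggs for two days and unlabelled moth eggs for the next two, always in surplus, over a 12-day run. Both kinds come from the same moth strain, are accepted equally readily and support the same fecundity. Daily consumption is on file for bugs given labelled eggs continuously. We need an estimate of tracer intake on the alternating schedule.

1. Check whether one food is much richer. When it is, bugs can wait out short spells on the poorer one, and intake falls far below what the schedule implies. These eggs are equivalent, so that problem does not arise.
2. Multiply recorded daily consumption by the six labelled days, because appetite should stay steady across changes. Expect half the tracer intake of continuous feeding, with no further discount.
3. Count emptied eggs at each change as usual, to document the amount actually taken.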